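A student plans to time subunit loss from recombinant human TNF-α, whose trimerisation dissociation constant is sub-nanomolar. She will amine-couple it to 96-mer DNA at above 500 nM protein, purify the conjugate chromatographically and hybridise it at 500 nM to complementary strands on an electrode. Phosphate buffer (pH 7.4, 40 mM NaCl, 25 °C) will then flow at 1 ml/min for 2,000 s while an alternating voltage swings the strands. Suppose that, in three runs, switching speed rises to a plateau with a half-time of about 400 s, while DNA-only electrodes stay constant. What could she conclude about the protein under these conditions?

Electrical switching of DNA reports the hydrodynamic drag of whatever sits on the strand's end. It is simplest for a stable, covalently attached protein that remains intact during preparation. TNF-α is a noncovalent trimer of about 51 kDa, so a tether on one 17 kDa subunit leaves two free to depart. That permits the measurement, provided trimers are present when recording starts.

The first concern is therefore dissociation during preparation. Coupling and hybridisation take place at 500 nM or more, hundreds of times above the concentration range where trimers fall apart. Even tenfold or hundredfold dilution during chromatography would leave them favoured, and subunits can reassociate in solution. Coupling would have to weaken assembly by orders of magnitude to change this, which is unlikely for attachment at an exposed amine. Moreover, a layer that began as monomers would have no subunits to lose and should switch quickly from the outset. Only when buffer flows is free protein removed, making dissociation effectively irreversible despite the tight equilibrium constant.

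A second concern is that something else reduces the drag. The constant DNA-only electrodes argue against drift or changes in the DNA layer. Loss of whole conjugates is also unlikely, since the linkage is covalent and a 96-base-pair duplex is stable at 25 °C in this salt.

She can reasonably conclude that tethered TNF-α trimers lose subunits under flow with a half-time of about 400 s, an apparent rate constant of roughly 1.7 × 10⁻³ per second. The recording spans five half-times, or about 97% completion, and the plateau most likely represents the single attached monomer. The curve does not establish whether the two subunits leave together or successively, and the rate applies to this conjugate at pH 7.4, 40 mM NaCl and 25 °C.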